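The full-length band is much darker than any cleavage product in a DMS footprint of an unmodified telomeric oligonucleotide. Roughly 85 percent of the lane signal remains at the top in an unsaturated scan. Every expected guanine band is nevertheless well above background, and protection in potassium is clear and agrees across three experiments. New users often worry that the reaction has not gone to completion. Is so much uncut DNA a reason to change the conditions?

No, keep the conditions as they are. About 85 percent uncut is just what you want, because a footprint relies on most cleaved molecules having been hit only once.

Assuming random modification, that corresponds to roughly 0.16 hits per molecule, so about 92 percent of the cleaved strands carry a single hit. Pushing the reaction further would overrepresent short fragments, since only the cut nearest the label is seen. It could also blur the protection, because one methylation can destabilise the quadruplex and expose other guanines. With every guanine visible and three experiments agreeing, you have nothing to gain.

For the analysis and figure, a few habits help:

• Quantify from the unsaturated scan, dividing each band by the total lane signal, including the full-length band, to correct for loading.

• Subtract the corresponding signal in a no-DMS, piperidine-treated control, then compare potassium with your unfolded reference. A somewhat higher uncut fraction in potassium is expected, since the guanines are protected.

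• Adjust contrast uniformly to display the ladder, and show a lighter view of the full-length band if it becomes too dark.

If a future sample gives faint bands, expose longer or load more counts before increasing the DMS. I would only shorten the reaction if the uncut fraction fell below about 70 percent.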